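Can machinery run normally and leave its job undone? In fruit flies, cones of actin travel along bundles of developing sperm to separate them. In some mutants the cones move properly, yet many bundles end up without individual membranes. Watching an intermediate event overstates success when completion takes something more.

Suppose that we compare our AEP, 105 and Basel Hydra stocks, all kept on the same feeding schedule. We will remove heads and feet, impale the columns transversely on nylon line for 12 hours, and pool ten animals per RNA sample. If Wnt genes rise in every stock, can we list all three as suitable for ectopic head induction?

This plan also stops observing partway, so any subsequent failure would be invisible. Wnt induction corresponds to cone movement, and a new head to a properly wrapped sperm. We would wrongly approve AEP, which shares the Wnt response of Basel and 105 but does not form ectopic heads. Stronger inhibition in its column is one unproven explanation. Unlike the fly defect, this one needs no electron microscope, so qualify stocks by looking at the animals.

1. Remove head and foot, and impale transversely for 12 hours, with Basel as the positive control.
2. Impale intact animals as the negative control.
3. For aboral heads, thread lengthwise for 12 hours, then remove the oral half, whose regeneration otherwise suppresses them.
4. Count ectopic tentacles on day four, and list only stocks that produce them.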